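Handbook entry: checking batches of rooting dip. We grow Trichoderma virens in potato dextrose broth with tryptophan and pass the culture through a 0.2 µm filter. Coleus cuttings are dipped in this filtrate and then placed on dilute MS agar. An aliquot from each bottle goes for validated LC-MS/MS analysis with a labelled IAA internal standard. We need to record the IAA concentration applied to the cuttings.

Broth results can mislead when they stand in for what a fungus makes on plant medium. Here the cuttings receive the measured, cell-free broth itself, so routine quantification is right.

1. Check blanks, retention time and ion ratios to confirm identity.
2. Read concentration from the calibration curve using the IAA to internal standard area ratio, which corrects for losses.
3. Multiply by any analytical dilution factor to obtain the bottle's concentration, and record it.
4. Keep the dip cold and dark and use it promptly, because IAA degrades.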